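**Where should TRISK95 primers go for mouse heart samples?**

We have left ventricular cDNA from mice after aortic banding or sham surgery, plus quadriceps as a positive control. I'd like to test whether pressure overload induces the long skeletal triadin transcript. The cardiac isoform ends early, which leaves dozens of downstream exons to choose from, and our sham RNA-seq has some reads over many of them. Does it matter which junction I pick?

Most people would choose a junction near the 3′ end and validate it in quadriceps. That assay can look perfect and still mislead in heart. There, the promoter of the antisense lncRNA Trdn-as also makes a non-coding sense RNA, whose unannotated first exon joins the remaining Trdn exons. Both RNAs give the same distal product.

Anchor your forward primer upstream of that promoter. Amplify from the last shared sequence, around exon 8, into the first skeletal-specific exons, around 9–10. Avoid the cardiac-specific end and require splicing, because Trdn-as reaches exon 8. Go by landmarks, as numbering varies.

The distal bias has not been quantified, but it could explain most of the sham signal. To check, run both designs and calculate Q = E^(quadriceps Cq − heart Cq), with E being each assay's amplification factor per cycle. A much larger distal Q points to internal initiation, which 5′ RACE can confirm.

Use the upstream assay to compare banded and sham hearts. It can include TRISK51, so check protein size before naming TRISK95.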